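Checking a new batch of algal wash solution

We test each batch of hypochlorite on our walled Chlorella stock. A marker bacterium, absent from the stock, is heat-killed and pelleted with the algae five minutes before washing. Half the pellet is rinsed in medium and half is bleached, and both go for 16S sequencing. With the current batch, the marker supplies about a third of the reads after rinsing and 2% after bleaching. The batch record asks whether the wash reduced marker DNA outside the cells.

A hasty entry of "location unresolved" would discard an answer that this test can give. That caution belongs to resident bacteria, which can lose most of their read share after bleaching even when they live inside the alga. Bleach may damage internal DNA, or the bacterium may have a plentiful extracellular stage. Either way, the mistake requires an internal population. This marker was dead when added, and Chlorella does not engulf bacteria, so the ordinary reading holds.

1. Confirm that the marker sequence is absent from the unspiked stock and the extraction blank, so that its reads can be attributed to the addition.
2. Compare its share in the two halves. They came from one pellet, so the difference reflects the treatment.
3. Record both percentages and state that the wash depleted external marker DNA. No imaging is needed, because the preparation fixed the marker's location.
4. Use marker-specific digital PCR if an absolute removal efficiency is required, because read shares also depend on the other DNA present.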